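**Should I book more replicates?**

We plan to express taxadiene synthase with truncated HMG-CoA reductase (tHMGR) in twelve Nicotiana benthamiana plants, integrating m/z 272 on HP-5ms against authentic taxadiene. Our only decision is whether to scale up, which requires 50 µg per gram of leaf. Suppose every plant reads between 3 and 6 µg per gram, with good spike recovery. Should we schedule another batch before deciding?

**Best answer**

You are measuring a mixture through one retention window, where unrelated compounds can be counted together. That happens in this system: tHMGR raises a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. To claim a gain, you would need to check its extra ions, 218, 203, 175 and 147, and express the booster alone.

But an overlapping compound can only change your decision if removing its signal could carry you across the threshold. It adds area, so your readings are upper limits, and they would already be about tenfold too low. Keep the ordinary integration, skip the extra batch, and report that this combination falls short of the yield needed for scale-up.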